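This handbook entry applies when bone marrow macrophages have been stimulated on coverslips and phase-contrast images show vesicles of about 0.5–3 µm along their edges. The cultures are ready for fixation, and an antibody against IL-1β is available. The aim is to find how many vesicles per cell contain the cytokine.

Permeabilize with 0.0015% SDS and 0.0006% Triton X-100 in place of the standard 0.1% Triton. Vesicles can leave fixed cells at a mere 0.01% SDS and 0.004% Triton.

1. Fix for 45 minutes at 37 °C with 4% paraformaldehyde in PBS. Rinse gently and take transmitted-light counts, which provide your baseline.
2. Add 150 µL of 0.1% SDS and 60 µL of 0.1% Triton to 9.79 mL of PBS. Check the stock labels, because a tenfold error exceeds the detaching strength.
3. Apply for 8 minutes at room temperature and wash once, pipetting against the well wall to spare the vesicles.
4. Block in 5% serum and allow an hour each for primary and secondary antibodies. Exclude detergent to limit further damage.
5. Include isotype and no-detergent controls, because this dose is not established for every cell or antibody.
6. Score vesicles above 0.5 µm in confocal stacks, using DAPI to rule out nuclear debris.
7. Recount by transmitted light to gauge losses. Label stained totals as underestimates, since around half can disappear despite this care.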